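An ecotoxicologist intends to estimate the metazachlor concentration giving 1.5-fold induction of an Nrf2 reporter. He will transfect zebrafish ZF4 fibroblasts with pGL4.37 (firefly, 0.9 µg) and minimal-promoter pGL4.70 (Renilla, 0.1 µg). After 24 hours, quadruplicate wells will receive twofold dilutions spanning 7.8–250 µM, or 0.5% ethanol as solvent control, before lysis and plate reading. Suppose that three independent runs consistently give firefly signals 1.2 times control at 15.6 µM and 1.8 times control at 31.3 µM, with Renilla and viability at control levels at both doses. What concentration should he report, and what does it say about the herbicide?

The Renilla plasmid shares the cells' transcription and translation machinery with the firefly reporter, so competition could in principle alter the response before any normalization. That is mainly a concern when a control plasmid is abundant or strongly expressed. Here it makes up only a tenth of the DNA and has a minimal promoter, so its demand is small. Treated and solvent wells also receive the same mixture, so any constant proportional loss cancels in the fold induction. To shift the estimate, competition would have to change with dose, and the steady Renilla signal gives no sign of that. With viability also unchanged, the firefly values can be taken as they stand.

The 1.5-fold threshold lies halfway between the responses of 1.2 and 1.8. Interpolating on a logarithmic concentration scale gives the geometric mean of the two doses, √(15.6 × 31.3), or about 22 µM. Linear interpolation gives about 23 µM, a negligible difference with twofold spacing. Fitting the non-cytotoxic part of the curve from each run would let him attach a confidence interval.

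He should report 1.5-fold induction at approximately 22 µM nominal metazachlor, or roughly 6 mg/L. The herbicide activates the Nrf2-responsive antioxidant response element reporter in zebrafish fibroblasts at concentrations that do not reduce viability, consistent with the cells mounting a defence against oxidative or electrophilic stress.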